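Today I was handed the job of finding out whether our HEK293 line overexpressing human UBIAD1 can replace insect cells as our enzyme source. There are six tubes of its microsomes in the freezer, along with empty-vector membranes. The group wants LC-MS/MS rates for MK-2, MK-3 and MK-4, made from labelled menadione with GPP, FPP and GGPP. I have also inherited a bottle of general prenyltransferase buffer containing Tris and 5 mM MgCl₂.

Added magnesium pushes these products in opposite directions, at least in insect-cell microsomes. MK-4 is highest without a supplement, whereas MK-2 and MK-3 climb as MgCl₂ approaches 30 mM. If I use the inherited bottle, I might reject a good source of MK-4 activity because of its buffer.

I cannot simply assume that zero is right, though. Labs disagree, and these membranes come from another host. I need a separate curve for each donor at 0, 0.1, 1, 10 and 30 mM, which makes fifteen conditions.

Each 1 mL tube will get 5 µg protein, 100 nM of each substrate, 1 mM DTT and 100 mM Tris-HCl at pH 8.5. After three hours at 37 °C, I will add ethanol and internal standard, then extract with hexane. Empty-vector and DTT-free tubes will show my background.

For GGPP, 1 − (supplemented rate / unsupplemented rate) will tell me what magnesium costs. A donor gets a supplement only if its own curve rises. I will also scan pH before judging the line, since the insect-microsome optimum of 8.5–9.0 may not carry over.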